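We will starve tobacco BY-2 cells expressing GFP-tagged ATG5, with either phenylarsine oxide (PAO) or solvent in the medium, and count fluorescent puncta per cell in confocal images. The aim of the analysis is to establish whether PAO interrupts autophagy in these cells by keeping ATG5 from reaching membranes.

Counts will be interpreted only after fractionation of identically treated cells. In starved Arabidopsis roots, PAO makes tagged ATG5 look cytosolic although it accumulates in the crude membrane pellet, so tobacco needs checking. We will blot lysate, supernatant and high-speed pellet for ATG5 and for membrane and soluble markers, and assay ATG8 lipidation separately. If puncta and pellet signal both decline while total ATG5 holds, we will conclude that recruitment or retention is impaired. If only puncta decline, we will present all three measurements without assigning a blocked step.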